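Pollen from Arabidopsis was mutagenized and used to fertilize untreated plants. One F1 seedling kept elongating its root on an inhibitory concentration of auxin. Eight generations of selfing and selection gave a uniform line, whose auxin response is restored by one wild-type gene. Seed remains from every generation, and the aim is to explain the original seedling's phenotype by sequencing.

Sequence plants from the earliest seed alongside the parent, and retain heterozygous variants. The reason follows from the pedigree. Every induced mutation began heterozygous, so a recessive loss of function would have needed help, possibly from another in the same pathway. If the first suffices when homozygous, selection fixes it and stops protecting its partner. For an unlinked, unselected partner with lethal homozygotes, carriers fall through 2/3, 2/5 and 2/9, reaching 2/(2^n + 1) after n selfings, or under 1% here. This history is only a possibility, so check by comparing rebuilt double and single heterozygotes on auxin.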